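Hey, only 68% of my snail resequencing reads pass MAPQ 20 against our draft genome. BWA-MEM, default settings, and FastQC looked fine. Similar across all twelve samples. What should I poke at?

I'd suspect multimapping first, either to repeats or to uncollapsed haplotypes in the draft. Both are common in snails, and 68% may be perfectly usable. Similar results across twelve samples point towards the reference or something they all share.

Start with samtools flagstat and a MAPQ histogram of primary alignments on one sample. If around 95% map and the losses are mostly MAPQ 0, look at the first two causes. If many are unmapped, look at the last two.

1. Repeats are the explanation if low-MAPQ reads concentrate in annotated repeats or very deep regions while single-copy genes look fine. Use RepeatModeler and RepeatMasker if you have no annotation. Nothing needs repairing: keep mapping to the whole genome and exclude those regions when calling variants.

2. Retained haplotigs give elevated BUSCO duplication, an assembly larger than the k-mer estimate and a half-depth peak. Calculate that depth without a MAPQ filter. Run purge_dups and remap, because this problem costs you variants in ordinary genes.

3. Contamination or missing reference sequence leaves reads unmapped. Assemble a subset of those reads and BLAST the contigs. Microbes and food can be ignored, while snail hits suggest gaps in the draft. Kraken2 is a quick first screen, though most snail reads will be unclassified.

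4. Divergence from the reference shows up as high mismatch rates and soft clipping, even in single-copy genes. Mapping the reads used to build the draft is a useful control: if they do much better, your samples differ from it. Try a closer reference or test a lower mismatch penalty, such as -B 3, on a million pairs.

If it's just repeats, keep MAPQ 20 and carry on. Build a callable-sites mask, dropping sites with very low depth or more than about twice the typical depth, and use it as the denominator for diversity estimates. Good depth across most genes matters more than the percentage of reads retained.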